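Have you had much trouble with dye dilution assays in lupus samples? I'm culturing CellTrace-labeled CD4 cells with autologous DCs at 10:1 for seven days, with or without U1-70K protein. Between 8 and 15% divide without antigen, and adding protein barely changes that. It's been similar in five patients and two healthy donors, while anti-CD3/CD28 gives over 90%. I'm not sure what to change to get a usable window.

This is most likely an autologous mixed lymphocyte reaction, possibly boosted by serum proteins, masking rare specific cells. Your healthy donors' matching background argues against lupus being the cause.

- If you use FBS, switch to 5% human AB serum or serum-free medium, including during DC generation.
- Reduce DCs to one per 30 to 100 T cells and read on day five or six.
- Try overlapping U1-70K peptides at about 1 µg/mL each to bypass poor processing, using memory CD4 cells in replicate wells.

First compare media and ratios in one donor, including T cells alone and tetanus toxoid, since anti-CD3/CD28 doesn't test presentation. Aim for background below about 2% with the tetanus response preserved. Failing that, try an overnight CD154/CD69 assay with CD40 blockade and magnetic enrichment. Use PBMCs for this, since DCs drive more background and might already display some of their own U1-70K.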